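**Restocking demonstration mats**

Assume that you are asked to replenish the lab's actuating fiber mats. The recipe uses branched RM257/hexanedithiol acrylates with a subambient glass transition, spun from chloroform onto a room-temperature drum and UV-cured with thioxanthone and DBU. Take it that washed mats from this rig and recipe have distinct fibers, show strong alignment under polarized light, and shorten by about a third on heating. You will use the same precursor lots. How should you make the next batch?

Follow the existing recipe. Infrared warming of the drum is useful when setting up this chemistry or when its fibers come out poorly defined or poorly aligned. This rig already gives good washed mats without it, so unheated collection remains a sound choice.

1. Weigh out the recorded precursor blend, because it sets the crosslink density. That density is (4 − 3R)/(2Mn + RM), with Mn the mole-weighted average precursor molar mass and M the tetrathiol molar mass. Using kg/mol gives mmol/g, and the guide range is 0.9–1.4. Too little crosslinking loses alignment, while too much prevents movement without load.
2. Measure the usual amount of the tetrathiol PeTT. The ratio R equals 2 × (moles of tetrathiol)/(moles of oligomer), and keeping it below 0.5 avoids microgels.
3. Mix the oligomers and PeTT cold in dichloromethane, add DBU, and leave stirring at 40 °C for 24 hours. This branches the chains, which would otherwise give droplets or beaded fibers.
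4. Prepare the chloroform solution at the recorded strength, normally 0.3 g/mL or more for shorter precursors. Retain your established amounts within 8–16% thioxanthone and 12–20% DBU by oligomer mass, so that curing matches earlier batches.
5. Spin at the rig's saved settings, since these already deliver what is needed. A workable set is 20 kV, 1 mL/h, a 0.51 mm needle and a 20 cm gap to a 3 cm diameter drum at 5000 rpm, in a 26 °C chamber. Apply 365 nm light at 0.4 W/cm² to crosslink the fibers.
6. Wash the mat in dichloromethane to remove soluble material, and let it dry in the fume hood.
7. Record the lots and settings so that the next person can repeat them, then cut the mat into strips and add them to the demonstration stock.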